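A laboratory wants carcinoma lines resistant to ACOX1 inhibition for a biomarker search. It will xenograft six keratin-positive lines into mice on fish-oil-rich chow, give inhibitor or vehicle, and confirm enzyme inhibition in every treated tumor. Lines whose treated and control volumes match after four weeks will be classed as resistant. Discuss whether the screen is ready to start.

**Model answer.** Poor drug delivery could mimic resistance, but confirming enzyme inhibition excludes it.

The weakness is equating a composite reading with a single quantity, so that unrelated contributions swell the estimate. Likewise, the fading of Prussian Blue particles transferred from water to buffer overstates their breakdown, since some of it is a reversible response to pH.

Here, non-cancerous bulk would be scored as surviving cancer, and sensitive lines could enter the resistant set.

The criterion must change first. With dietary fish oil, ACOX1 inhibition can deplete cancer cells yet leave volume unaltered, probably because fluid, necrosis and possibly stroma replace them. Scan entire sections and multiply the non-necrotic, pan-keratin-positive area fraction by drained weight. Classify each line by how far this burden falls below its vehicle control, using size and weight only as supporting data.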